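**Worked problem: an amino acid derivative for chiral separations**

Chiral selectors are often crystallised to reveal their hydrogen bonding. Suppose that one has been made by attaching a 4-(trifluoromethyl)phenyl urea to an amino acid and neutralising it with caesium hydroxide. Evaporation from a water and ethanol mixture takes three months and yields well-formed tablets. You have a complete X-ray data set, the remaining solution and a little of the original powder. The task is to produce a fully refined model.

A crystal that took months to grow need not contain the compound that was dissolved. In basic salts of this type, wet solvent can transform the aryl CF₃ into a carboxyl group. The customary remedy for awkward fluorines, two restrained orientations, is flexible enough to cover up the resulting ten-electron error. Identification must therefore precede disorder modelling, however good the tablets look.

Begin with composition. Compare the powder, the solution and separately washed tablets by negative-ion electrospray at high resolution. Exchange of CF₃ for COOH makes the molecule lighter by 23.998 Da. Where possible, add fluorine NMR, in which conversion removes the resonance around −60 ppm.

Turn next to shape. Leave the substituent's outer atoms out of the refinement and inspect the unexplained density. Intact CF₃ appears as a torus or as three maxima, 1.33 Å from carbon and about 106° apart. Carboxyl appears as a flat fork with two maxima about 123° apart, generally close to the aromatic plane. Both groups join the ring at about 1.49 Å, so that distance settles nothing.

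If you find the fork, assign two oxygens and refine them freely. Bonds near 1.21 and 1.31 Å signify an acid, and equal bonds near 1.25 Å signify its anion. Locate any hydrogen from these values, residual density and oxygen neighbours 2.5–2.7 Å away. Because the reaction generates acid, count the caesium ions afresh and revise the formula. Reserve split CF₃ for cases with evidence of fluorine, and mixed models for crystals shown to hold both species.

Accept the result when the map is featureless, displacements are reasonable, and charge and mass agree. A hydrolysed product must be reported under its own identity. Seek the original selector by rapid, dry crystallisation of fresh material, and retest old solutions of related selectors. The reaction rests on limited evidence, and similar salts can survive intact, so each batch needs its own check.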